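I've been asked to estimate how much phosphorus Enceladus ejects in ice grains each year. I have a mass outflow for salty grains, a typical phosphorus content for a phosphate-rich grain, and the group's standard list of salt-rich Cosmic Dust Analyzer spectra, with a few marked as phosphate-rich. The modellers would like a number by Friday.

I must take the phosphate share from impact-triggered spectra alone, once I've confirmed that the phosphate detections concentrate there. Na⁺-triggered records omit sodium, apparently costing phosphate grains their place on this list, while clusters keep chlorides and carbonates on it.

So I'll divide impact-triggered phosphate spectra by impact-triggered salty spectra and carry that into the outflow calculation. Only about a third of salty spectra qualify, so using everything could leave my annual total nearly threefold short. Since the cause is unproven, I'll also see whether complete spectra keep their labels when trimmed past sodium.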